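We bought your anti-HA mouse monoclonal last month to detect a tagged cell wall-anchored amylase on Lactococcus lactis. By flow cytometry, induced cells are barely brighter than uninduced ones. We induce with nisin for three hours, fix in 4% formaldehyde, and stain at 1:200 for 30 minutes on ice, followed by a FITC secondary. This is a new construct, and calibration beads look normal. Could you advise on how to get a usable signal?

The most likely cause is that the HA tag is buried in the cell wall, where antibodies cannot reach it. This is common in L. lactis when the tag sits close to the anchor. Since the construct is new, poor expression or failed anchoring are also possible.

The quickest way to distinguish these is an anti-HA Western of induced and uninduced cultures, comparing lysozyme-treated cell extracts with TCA-precipitated medium. Please include a known HA-tagged protein, which will also check the antibody.

If the induced cells give a strong band, work on access. Stain unfixed cells in PBS with 1% BSA for an hour, trying 1:50, 1:100 and 1:200, and use an Alexa Fluor 488 secondary for a brighter signal. In parallel, pretreat some cells with 1 mg/mL lysozyme for 5 to 15 minutes at 37°C in buffer containing 0.5 M sucrose. Improvement after lysozyme, in cells that still exclude propidium iodide, points to a buried tag. The lasting fix is to move HA to just after the signal peptide cleavage site, ideally as a triple tag, or lengthen the spacer above the anchor.

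If there is little or no band, confirm the reading frame and that your host carries nisRK, as NZ9000 does and MG1363 does not. Then titrate fresh nisin from 0.1 to 10 ng/mL, inducing at an OD600 of about 0.4. If the protein is mostly in the medium, check that the C-terminal sorting signal is complete and that no stop codon precedes it.

Should flow remain weak, a starch hydrolysis assay on washed, intact cells against an empty vector control gives independent evidence of display. If the known HA-tagged control also fails, please send us the lot number and blot image so we can investigate the antibody.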